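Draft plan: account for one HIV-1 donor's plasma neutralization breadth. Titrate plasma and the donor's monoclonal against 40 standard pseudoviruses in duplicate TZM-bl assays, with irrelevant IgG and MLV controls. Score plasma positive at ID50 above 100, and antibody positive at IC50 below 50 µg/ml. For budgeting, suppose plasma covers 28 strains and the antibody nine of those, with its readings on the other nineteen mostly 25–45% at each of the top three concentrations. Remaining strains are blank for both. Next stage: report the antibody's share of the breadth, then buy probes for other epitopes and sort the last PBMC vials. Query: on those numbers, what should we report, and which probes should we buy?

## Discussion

Nine of 28 is 32%, but I want to see what happens to the other nineteen strains when they are scored. They become negatives, alongside twelve strains where the antibody does nothing. Yet they show 25 to 45% inhibition, and only where the plasma also works. Nonspecific inhibition or toxicity should not respect that boundary, so, assuming clean IgG and MLV controls, this looks like real recognition.

Could the antibody just be weak? Then inhibition should still climb across the top three concentrations. A level response suggests instead that it neutralizes a susceptible fraction of each virus stock and leaves the rest. Even a cloned Env yields virions differing in glycosylation and conformation, so a curve can plateau below 50% and never produce an IC50.

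That changes what the missing breadth means. Your monoclonal is one sampled member of a lineage, whereas plasma can contain many of its relatives. Some may tolerate that heterogeneity and fully neutralize the same strains through the same epitope. A second specificity remains possible, but the match across all 40 strains gives little reason to invoke one. Sorting with probes for other epitopes could therefore send the relevant B cells to waste, with no vials left.

I would report that the antibody meets the IC50 criterion on nine of 28 plasma-sensitive strains and partially neutralizes most of the other nineteen, showing the curves and maximum inhibition. I would not call 32% its share of the breadth. A single specificity probably explains much more, possibly all of it.

Before thawing cells, test plasma against mutants lacking this antibody's epitope in a few of the nineteen strains. Hold off on probes for other epitopes unless plasma activity survives that change. Budget instead for a native-like trimer the antibody binds and its matched epitope knockout, to recover its relatives.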